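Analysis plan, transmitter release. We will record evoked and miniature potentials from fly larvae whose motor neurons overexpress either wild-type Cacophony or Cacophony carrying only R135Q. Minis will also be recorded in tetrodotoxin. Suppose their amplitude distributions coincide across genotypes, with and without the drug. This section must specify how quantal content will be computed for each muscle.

Raw amplitudes would undercount release, because large potentials sum nonlinearly, so we will correct the evoked responses first. The denominator needs no special treatment. With overexpressed channels carrying S161L, minis can stay enlarged despite tetrodotoxin, possibly by containing several vesicles, and their mean may overstate quantal size. R135Q alone does not produce that enlargement, and matching distributions make the standard ratio reasonable. We will therefore show the histogram overlay, schedule no low-calcium recordings, and divide each muscle's corrected mean evoked potential by its mean mini.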